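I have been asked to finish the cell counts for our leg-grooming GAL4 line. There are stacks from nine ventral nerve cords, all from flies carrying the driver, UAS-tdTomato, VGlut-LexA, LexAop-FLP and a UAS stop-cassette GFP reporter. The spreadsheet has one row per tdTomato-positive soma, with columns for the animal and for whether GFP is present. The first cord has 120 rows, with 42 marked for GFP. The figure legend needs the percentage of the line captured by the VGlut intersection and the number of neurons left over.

Before dividing, I need to know whether every cell in my numerator is also in my denominator. That can fail when the parent is counted in one genotype and the flip-out intersection in another. The intersection may then label cells that the parent reporter never showed, making the percentage too high and the remainder too low.

These flies carry both reporters, though, and a soma only gets a row if it has tdTomato. Any cell with GFP alone never entered the spreadsheet. My GFP count is a subset of my parent count by construction, so ordinary arithmetic will do.

1. I will group the rows by animal, keeping each GFP count paired with the total from its own cord.
2. For each cord, I will count all the rows to get the parent total, and then the rows marked for GFP to get the double-positive total.
3. I will divide the double-positive total by the parent total. For the first cord, that is 42/120, or 35%.
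4. I will subtract to get the remainder. For that cord, 120 − 42 leaves 78 neurons with tdTomato alone.
5. I will do the same for the other eight cords, and calculate the mean and standard deviation of both quantities. My sample size is nine, since the animal is the unit of replication.

The legend will give the full genotype and state that GFP was scored within tdTomato-positive somata in the same specimen. I will describe the remainder as cells not labelled by the VGlut intersection, because that is what was scored. The question needs no further crosses or staining, so I can finish the figure from the spreadsheet I already have.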